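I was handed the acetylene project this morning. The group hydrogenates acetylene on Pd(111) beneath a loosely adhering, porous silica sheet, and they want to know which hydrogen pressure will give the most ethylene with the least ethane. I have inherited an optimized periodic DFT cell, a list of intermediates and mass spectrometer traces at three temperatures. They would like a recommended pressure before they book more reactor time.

The pressure depends on the competition between ethylene leaving and ethylene reacting further, and both happen under a sheet whose lateral position nobody knows. That position can alter an individual barrier by something like 0.7 eV, easily enough to reverse a predicted selectivity. Freezing the silica would conceal this and probably exaggerate repulsion. Letting it go assumes it can slide for every intermediate. I need two limiting cases.

1. I will build all states from the inherited cell, always relaxing the adsorbates and top palladium layers.
2. For the pinned set, I will keep x and y of every film atom at their original values and let z move. For the free set, I will release all film coordinates and log the sliding distance.
3. I will run nudged elastic bands within each set at the coverage appropriate to each step, with uncovered palladium as a reference. No barrier may combine energies from different sets.
4. I will follow hydrogen and acetylene inward, and both products outward, through each film layer, because endpoints miss those barriers. For hydrogen adsorption and desorption, the top of the path is my transition state.
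5. I will convert free energy barriers with k = (k_BT/h) exp(−ΔG‡/k_BT), add site area and pressure factors, and solve one kinetic model per set across the pressure range.
6. I will scale forward and reverse constants together to find what controls selectivity. Dividing each product's formation rate per site by its escape constant will estimate its coverage and reveal trapping.
7. I will check rates and apparent activation energies against the traces, remembering that absolute computed rates can be off by orders of magnitude.

A large barrier shift may prove irrelevant if gas entry controls the outcome. If both models favor the same pressure, I will recommend it. If they disagree, the group gets a range to test.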